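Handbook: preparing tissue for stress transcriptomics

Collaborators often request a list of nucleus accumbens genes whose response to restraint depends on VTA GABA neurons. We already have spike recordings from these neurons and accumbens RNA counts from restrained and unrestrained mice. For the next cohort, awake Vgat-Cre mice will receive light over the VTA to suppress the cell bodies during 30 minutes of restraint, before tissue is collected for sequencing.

1. Express eNpHR3.0 and deliver roughly 10 mW of continuous green light. Its inhibition can span the half hour, while eArch3.0 can lose its grip within a minute, leaving dependent genes off the list.

2. Before collecting tissue, record pilot mice throughout illumination. The evidence is sparse and inconsistent across labs, and large photocurrents or good pulse responses do not prove persistence.

3. Compare firing with unlit restraint, over seconds at first and then minute by minute. Proceed only if suppression stays similarly deep, because RNA counts cannot reveal when inhibition faded.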